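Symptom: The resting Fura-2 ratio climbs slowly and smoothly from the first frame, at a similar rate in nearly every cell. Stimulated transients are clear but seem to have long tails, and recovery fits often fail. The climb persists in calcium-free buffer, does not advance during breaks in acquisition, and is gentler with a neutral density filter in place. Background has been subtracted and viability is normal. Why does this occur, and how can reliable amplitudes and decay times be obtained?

This is almost certainly photobleaching of Fura-2. The climb advances only during illumination and slows with less light, while its persistence without external calcium argues against influx. Ratioing does not cancel it, because bleaching produces fluorescent products that no longer report calcium normally, so the two channels can fade at different rates. Transients then ride on a rising baseline, which inflates peaks, looks like a long tail and defeats any fit that expects a flat plateau.

Remove the drift before measuring anything. Average the ratio across the cell-covered field and fit D(t) = a·exp(−bt) to the pre-stimulus frames only, with b negative for your climb. Leave out the final frames, because calcium often remains elevated there and you would remove real signal. Fit against cumulative exposure if there were pauses or changes in frame rate. Extrapolate D across the recording and correct each cell's ratio with Rc(t) = R(t)·D(0)/D(t), since fading acts multiplicatively. Then subtract each cell's corrected baseline, measure amplitude, and fit the decay in real time, starting just after the peak. If the baseline is very short or contains spontaneous activity, take the drift from matched unstimulated recordings, because letting both drift and tau float makes the fit unstable.

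For new recordings, take a long baseline, ideally 50 frames or more, and use less UV. Start by cutting the dose about fourfold with a stronger neutral density filter or shorter exposures, recover signal with 2 × 2 or 4 × 4 binning, and shutter between frames. Focus in transmitted light. Keep exposure and frame rate constant so that the baseline extrapolates, with about five frames per decay constant. Avoid compensating with more dye, which buffers calcium and really does slow recovery. Test the settings on an unstimulated field for the full protocol, aiming for drift below about 5% of your smallest response.

Check that the same correction leaves unstimulated cells flat to the end, and that tau barely changes with the fitting window or when b is varied within its uncertainty. Where fits still fail, report half-decay time. Correction cannot restore lost dye sensitivity, so late responses may be underestimated and conversion to absolute calcium is unreliable after substantial bleaching. Compare responses at similar accumulated exposure, and confirm key results at the lower dose, where a tail that persists is more likely to be biological.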